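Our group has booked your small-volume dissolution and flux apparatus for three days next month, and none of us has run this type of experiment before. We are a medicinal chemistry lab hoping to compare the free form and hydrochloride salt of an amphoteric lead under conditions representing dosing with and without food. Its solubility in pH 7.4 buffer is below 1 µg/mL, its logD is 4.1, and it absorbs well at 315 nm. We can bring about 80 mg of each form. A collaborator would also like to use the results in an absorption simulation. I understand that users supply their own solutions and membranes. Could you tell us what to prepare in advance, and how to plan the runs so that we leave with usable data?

Plan on both forms in fasted and fed intestinal media (FaSSIF, pH 6.5, and FeSSIF, pH 5.0) in triplicate, making twelve flux runs. Confirm channel numbers and vessel volumes with us before ordering.

Bring half a litre of each medium, made from commercial powder, plus supplies for a fresh batch. Let FaSSIF stand for two hours, and use both within 48 hours. You also need about twenty compatible PVDF membrane supports, GIT lipid solution, 500 mL of acceptor sink buffer, a DMSO stock for calibration, and HPLC vials.

Sieve both forms similarly and preweigh equal free-form amounts, typically 2 mg per 20 mL vessel, leaving plenty for repeats.

On day one, calibrate each probe in each medium, including acceptor buffer, and run a pilot. Use day two for four-hour runs at 37 °C with fixed stirring, comparing forms side by side and coating membranes just before use. Finish replicates on day three, then try an acid-to-FaSSIF shift, since the stomach may erase the salt's advantage.

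Second-derivative spectra help with turbidity, but take HPLC samples too, as acceptor concentrations may be very low. Record final pH and keep the solids.

Your collaborator will need raw curves, membrane area, volumes, particle size, pKa values and 24-hour solubilities in both media and their blank buffers, which you can measure beforehand. If your lead is zwitterionic at gut pH, also measure solubility with oleic acid and cholesterol added (0.53 and 0.027 mg/mL fasted, 6.5 and 0.72 mg/mL fed), and have each pair of media fitted separately. Standard media lack these lipids and may overpredict fasted exposure for such compounds.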